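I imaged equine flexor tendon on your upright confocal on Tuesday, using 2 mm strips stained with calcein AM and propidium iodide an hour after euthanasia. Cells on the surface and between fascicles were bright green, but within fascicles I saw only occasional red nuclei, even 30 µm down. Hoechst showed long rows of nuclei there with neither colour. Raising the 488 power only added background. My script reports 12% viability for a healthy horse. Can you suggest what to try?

Most likely calcein AM isn't reaching cells inside the dense fascicles, so disregard the 12%. Nuclei with Hoechst but no propidium iodide (PI) are probably alive.

1. Rescore Tuesday's images as 100 × (1 − PI-positive nuclei/all nuclei), excluding cut edges. Your script may be counting unstained cells as dead.
2. Next time, cut fresh, healthy tendon into longitudinal slices 0.5 to 1 mm thick. Thinning alone may not suffice, so loosen the matrix in half of them with 1 mg/mL Collagenase P for an hour at 37 °C. Stain both sets in 5 to 10 µM fresh calcein AM with 0.02% Pluronic F-127 in serum-free medium, rocking for an hour at room temperature, then 30 minutes at 37 °C. Green rows within fascicles would confirm a loading problem.
3. Stain freeze-thawed slices alongside. Nearly every nucleus should turn red at your imaging depth. Otherwise, extend PI staining before trusting the rescored figure. The digestion suits disc annulus and may need adjusting for tendon, so check that it doesn't lower red counts in these slices.

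If calcein remains patchy, use Hoechst and PI alone.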